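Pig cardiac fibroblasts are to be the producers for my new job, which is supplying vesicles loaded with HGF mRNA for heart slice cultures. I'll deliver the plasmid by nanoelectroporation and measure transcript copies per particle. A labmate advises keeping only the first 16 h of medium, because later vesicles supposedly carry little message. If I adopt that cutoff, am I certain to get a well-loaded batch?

No, I can't count on it. The cutoff works for human adipose-derived mesenchymal stem cells porated once with BMP-2 and VEGF-A plasmids. In those cells, vesicle mRNA peaks near 8 h and then drops fast, although the cells stay full of transcript for over a day and particle release doesn't peak until about 12 h. Late vesicles drag down the average loading. With a different cell and transcript, my timing is unsettled, so I shouldn't assume either an 8 h peak or a slow export that justifies waiting until tomorrow.

Cell lysates and particle counts would be the easy readouts, but both can look excellent after loading has fallen. In the stem cells, release surges even without plasmid. I need to follow the message in the vesicles themselves.

First, I'll porate and immediately return the cells to 37 °C in medium made with exosome-depleted serum. Every 4 h through 24 h, I'll take off all the medium and replace it, keeping the six fractions separate.

Next, I'll clear each fraction at 2000×g for 30 min, purify it by tangential flow filtration and size exclusion at 4 °C, and count the particles.

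Then I'll extract the vesicle RNA, treat it with DNase and measure HGF by RT-qPCR. Each fraction gets a control without reverse transcriptase, because leftover plasmid could pass for cargo. Those controls should be blank or nearly so, and I'll repeat the digestion on any sample whose control isn't.

Finally, I'll plot total copies, particles and copies per particle for each interval. The richest fraction for mRNA need not be the one with the most particles.

I'll book the six collections for my first poration. Production will then use a window spanning the vesicle HGF mRNA peak, extended through the release peak provided those vesicles still carry the transcript.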